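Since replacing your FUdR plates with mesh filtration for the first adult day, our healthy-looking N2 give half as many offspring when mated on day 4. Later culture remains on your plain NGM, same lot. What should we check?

My best bet is that you've lost a fertility benefit from the FUdR. Although it blocks reproduction during treatment, a one-day pulse at the onset of adulthood, followed by plain NGM, can increase offspring from day 4 matings. The mechanism is unknown and the size of the gain uncertain, so confirm it in your hands.

1. Restore the pulse in one group. At 23°C, use 25 µM FUdR from 48 to 72 hours after egg preparation, then wash onto seeded, drug-free plates. At other temperatures, match the stage, roughly late L4 to young adult.
2. Check for larvae and thinning lawns on days 2 to 4. Filtered adults carry on laying, and underfed mothers can look healthy yet reproduce poorly. If needed, filter daily onto fresh, thick lawns at a fixed adult density.
3. Check how harsh the filtration is. Long waits in buffer, dense pellets and suction can stress adults. Use gravity and M9 at culture temperature, keep the mesh wet, and return worms to food within ten minutes.
4. Look for males retained with the adults, since early mating and male exposure alter later fertility. Remove them at L4.

To separate these, split one synchronized batch into the FUdR pulse, one filtration, daily filtration and daily picking. Mate about 25 mothers per group individually on day 4, each with three young males from one batch. Score both the fraction fertile and offspring per fertile mother.

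If only FUdR gives high counts, go back to it for yield, unless you're studying natural fertility, the germline or DNA replication. For those, take the picked animals as your baseline. If both daily treatments restore broods, blame the larvae. If only picking does, soften the filtration or fall back on picking.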